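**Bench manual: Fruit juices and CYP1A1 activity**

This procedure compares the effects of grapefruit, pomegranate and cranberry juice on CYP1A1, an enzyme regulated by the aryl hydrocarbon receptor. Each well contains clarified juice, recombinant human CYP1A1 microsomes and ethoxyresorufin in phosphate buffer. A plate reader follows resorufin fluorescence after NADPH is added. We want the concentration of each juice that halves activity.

1. **Compare each initial rate with a matched vehicle control in the usual reaction buffer.** This is a valid baseline. Switching to PBS or adult human serum matters when living cells report receptor activation, because culture medium can induce them before any sample effect is counted. Microsomes contain a fixed amount of enzyme and cannot be induced.
2. **Prepare juice dilutions in triplicate at equal volume and pH.** Acidity alone can slow the enzyme.
3. **Include enzyme-free blanks and an α-naphthoflavone control.** These reveal background fluorescence and confirm that inhibition is detectable.
4. **Warm to 37°C, start with NADPH, and fit the linear portion of each trace.** Later readings may reflect substrate depletion.
5. **Read resorufin standards at each juice dilution.** Pigments can quench fluorescence and imitate inhibition.
6. **Calculate remaining activity as 100 × sample rate / mean vehicle rate.** Use rates corrected for blanks and quenching so that the ratio reflects catalysis.
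7. **Fit activity against log concentration.** The point at 50% activity gives the value to report.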